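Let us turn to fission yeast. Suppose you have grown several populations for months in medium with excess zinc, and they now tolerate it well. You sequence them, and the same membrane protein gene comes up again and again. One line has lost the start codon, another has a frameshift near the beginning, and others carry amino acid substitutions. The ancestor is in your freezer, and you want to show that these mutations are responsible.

Most of you would knock the gene out. But a mutation that looks fatal to a protein may leave some function, and the knockout can be sensitive where the evolved alleles give tolerance. You would discard the right gene. How often this happens is unclear, so test your own case. Put the exact changes, including a substitution and an apparent null, into the ancestor's native locus. Spot these beside the ancestor and evolved clones, with and without the selecting zinc dose. Matching the evolved clone shows sufficiency. The knockout serves only as a comparator.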